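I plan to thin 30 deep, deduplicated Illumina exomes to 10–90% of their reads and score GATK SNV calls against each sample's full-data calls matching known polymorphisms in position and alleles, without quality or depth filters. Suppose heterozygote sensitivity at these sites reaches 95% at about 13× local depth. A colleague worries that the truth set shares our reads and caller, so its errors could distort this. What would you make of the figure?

Thinning asks how often a variant detectable with abundant reads is still detected with fewer. Sharing a caller suits that question, provided the reference calls are mostly real and rest on substantially more evidence than the thinned calls.

The first risk is false variants in the unfiltered truth set. A random error would have to land on a known polymorphic position and produce its listed allele, so such errors should be rare among the many thousands of real variants per exome. As a rough illustration, if 1% of truth calls were false and none were recovered, an observed 95% would correspond to 96%. If all were recovered, the correction would be negligible. Either way, the threshold would move by a read or two at most.

The second risk is optimism from shared evidence. Variants missed at full depth never enter the denominator, and sites with only about 15 reads originally will almost automatically agree at 13. In deep exomes thinned across this range, however, most observations at 13× should come from considerably deeper sites. Persistently uncallable variants are a small share of known exonic SNVs and mainly reflect mapping problems that extra depth would not solve.

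Sampling arithmetic provides an independent check. With 13 reads and balanced alleles, the chance of at least three alternate reads is about 99%, and of at least four about 95%. Allowing for modest reference bias and some poor bases, 95% sensitivity is about what should occur without any help from circularity.

The figure is therefore credible, and truth-set errors are unlikely to distort it materially. It can be reported as about 13× local depth for 95% recovery of known heterozygous SNVs callable by this pipeline. Mean exome coverage must be considerably higher to bring most targets to that depth.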